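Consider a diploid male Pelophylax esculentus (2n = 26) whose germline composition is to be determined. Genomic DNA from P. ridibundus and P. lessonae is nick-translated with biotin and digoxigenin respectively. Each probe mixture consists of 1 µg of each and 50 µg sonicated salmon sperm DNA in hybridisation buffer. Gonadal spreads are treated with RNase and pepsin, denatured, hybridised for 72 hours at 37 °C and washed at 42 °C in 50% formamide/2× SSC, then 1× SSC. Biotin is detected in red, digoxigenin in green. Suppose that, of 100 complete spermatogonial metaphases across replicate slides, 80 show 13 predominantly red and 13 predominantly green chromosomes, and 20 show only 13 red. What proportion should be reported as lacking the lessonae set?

Let's start with the colours: red marks ridibundus and green marks lessonae. Salmon sperm DNA reduces general background but does little to block frog repeats, so we should ask whether shared sequences could disguise the chromosomes' origin.

Shared repeats will bind both probes, but we have supplied equal amounts, and they compete for the same targets. Sequences enriched in one species still tip the colour towards that parent. To mislead us, cross-hybridisation would have to erase or reverse that contrast. Instead, 80 metaphases on these same slides separate into exactly 13 red and 13 green, so discrimination is working. Also, if the green label had merely failed in the other cells, we would still count 26 chromosomes.

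Could those cells be broken spreads? They are scored as complete, and accidental loss would hardly remove precisely the 13 green chromosomes twenty times. Selective elimination of one parental genome before duplication of the other is, however, expected in this hybridogenetic frog.

We should report 20 of 100, or 20%, of the scored spermatogonial metaphases as lacking the lessonae set and retaining a haploid ridibundus set. The other 80% retain both. This describes dividing spermatogonia and need not equal the proportion among sperm.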